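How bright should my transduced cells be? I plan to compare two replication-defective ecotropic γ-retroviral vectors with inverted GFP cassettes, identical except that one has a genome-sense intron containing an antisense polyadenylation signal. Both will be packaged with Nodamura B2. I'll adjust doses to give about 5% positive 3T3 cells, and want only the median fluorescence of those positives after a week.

Best answer: Multiple integrations are the usual concern, but at 5% nearly every positive cell has one copy.

More interesting is that one preparation gets two cures for one fault, and a spare cure can do net harm. The intron prevents the double-stranded RNA that B2 protects against. B2 then reduces titer, perhaps by obstructing packaging, which is why it is normally omitted for such vectors.

To mislead you, though, that loss would have to enter your measurement. It changes the supernatant volume needed to reach 5%, which you are adjusting anyway. An integrated copy shines no less for having come from a weaker stock.

Go ahead with your mix, gate on the positives and compare medians. If splicing is efficient, the intron is gone before packaging, and the two populations should be about equally bright.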